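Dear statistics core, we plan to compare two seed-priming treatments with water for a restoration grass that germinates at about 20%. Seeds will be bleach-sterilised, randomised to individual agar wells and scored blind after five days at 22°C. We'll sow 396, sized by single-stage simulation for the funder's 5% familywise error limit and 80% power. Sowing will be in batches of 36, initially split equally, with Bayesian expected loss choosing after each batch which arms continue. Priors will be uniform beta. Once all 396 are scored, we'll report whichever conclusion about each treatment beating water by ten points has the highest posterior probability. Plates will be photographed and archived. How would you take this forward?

The sample size can be checked approximately. With 132 seeds per arm and 20% germination, a difference between arms has a standard error of roughly five percentage points. Choosing the most probable conclusion amounts roughly to declaring success when the observed gain exceeds ten points, or two standard errors. Across two comparisons, that gives a false-positive risk of roughly 4% when neither treatment does anything. This protection does not extend to true gains just below ten points, where a positive call approaches a coin toss.

That calculation relies on every arm receiving its full allocation. Here, decisions begin with twelve seeds per arm and only two or three expected germinations. An arm stopped early keeps a noisy estimate, which still enters the final report. A good treatment could be abandoned, or a lucky one declared successful if the loss function stops arms that look settled. Extra seeds in the surviving arms may offset this, but neither the fixed total nor Bayesian updating guarantees the funder's error limit. Uniform priors add only two notional seeds per arm, so they matter little except in arms stopped very early.

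The seeds raise a separate issue. A five-day count suits fast, uniform germinators, whereas restoration grasses often germinate over weeks. Because priming commonly accelerates germination, an early advantage could disappear once the water controls catch up. Bleach may also alter dormancy, but it is applied to every arm, and individual wells limit shared contamination, so neither needs changing.

The trial should proceed with two precautions. Before sowing, simulate the complete adaptive procedure, including cases where only one treatment works, and adjust the stopping and reporting thresholds until the error and power requirements are met. Also keep the plates for a later count, once germination levels off, to distinguish faster germination from more germination. The single-stage simulation clearly cannot establish compliance, although whether the limit would actually be exceeded remains uncertain.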